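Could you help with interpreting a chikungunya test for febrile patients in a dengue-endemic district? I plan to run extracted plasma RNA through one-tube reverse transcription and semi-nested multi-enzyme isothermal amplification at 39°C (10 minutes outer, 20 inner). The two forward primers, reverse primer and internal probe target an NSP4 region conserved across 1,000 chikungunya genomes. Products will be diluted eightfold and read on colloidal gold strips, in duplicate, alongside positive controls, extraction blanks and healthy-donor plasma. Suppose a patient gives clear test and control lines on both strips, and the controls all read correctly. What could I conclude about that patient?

A test line forms when amplification yields a product that the internal probe also recognizes. Duplicate agreement, clean extraction blanks and negative donor plasma argue against contamination or a primer artefact.

Could a reaction at only 39°C pick up dengue or another microbe instead? Primer pairing here is driven by a recombinase searching for homologous sequence, so specificity does not depend on high temperature. A few mismatches are tolerated, but a false target would need close matches to the primers and the long probe, correctly arranged within a short stretch. Dengue and Zika are flaviviruses with no closely matching region, and unrelated microbes are even less plausible. Only a very close alphavirus, such as o'nyong-nyong in parts of Africa, is a credible candidate, and nothing you describe points to it.

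You can report chikungunya RNA detected, which in a febrile patient indicates acute chikungunya infection. Dengue coinfection is a separate question for the usual dengue test, and would not alter this positive result.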